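Staining for the protein DIAP1 and monitoring the small RNA bantam are meant to tell fly biologists how active the gene regulator Yorkie is. When TOR growth signalling is overactive, both drop without any detectable drop in Yorkie's activity. A separate, death-promoting response is possibly responsible.

Cell biologists likewise use a β-galactosidase stain to count senescent cells. Brief exposure to bafilomycin can leave it almost blank long after washout, probably through lasting damage to the enzyme's function. Cells that otherwise remain senescent go uncounted.

Both assays depend on intermediate steps, and a treatment that upsets those steps is mistaken for one that changes the target.

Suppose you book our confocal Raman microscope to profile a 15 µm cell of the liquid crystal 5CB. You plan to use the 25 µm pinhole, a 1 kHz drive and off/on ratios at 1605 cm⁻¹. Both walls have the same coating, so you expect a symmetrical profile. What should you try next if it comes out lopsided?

Before remaking the cell, consider the intermediate step in this assay, which is focusing through the liquid crystal. Your drive acts on that step much as bafilomycin seems to act on the enzyme. It changes the refractive index, displacing and blurring the focus to different degrees at different depths. Where more signal is lost, reorientation looks greater. The asymmetry may therefore be mostly optical, and you could discard a good cell for uneven anchoring.

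The biologists need other assays, whereas you need only another band. We recommend this procedure:

- Widen the acquisition to include 5CB's polarisation-insensitive band at 625 cm⁻¹.
- Check on an aligned, untwisted cell that it holds steady as the polarisation rotates.
- Divide each 1605 cm⁻¹ intensity by its own 625 cm⁻¹ intensity.
- Replot off/on against depth, with propagated errors, and investigate the coatings only if the asymmetry remains.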